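Where does the missing material go? I have been reading about bacterial surfactants extracted from culture fluid into solvent. At the wrong pH, nearly all the product leaves the water, yet much never reaches the solvent, probably because a protein layer between the liquids traps it.

Retinas have a similar problem. Dissection trims away the sparsely populated rim, so even flawless counting gives too few cells and too high a density. In both cases, preparation removes part of the very thing being measured.

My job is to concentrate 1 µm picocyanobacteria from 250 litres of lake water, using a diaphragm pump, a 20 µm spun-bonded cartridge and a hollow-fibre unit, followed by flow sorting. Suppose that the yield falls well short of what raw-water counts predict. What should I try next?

I too have a stage whose contents I throw away, and any target held there lowers the total unseen. The cartridge is my counterpart to the protein layer and the rim, and I could easily blame the concentrator instead. Unlike the retina, it leaves no intact region to fall back on, so I need better recovery.

With marine Synechococcus, 20 µm cartridges, even pleated ones, give only about 55–65%, probably because fibres catch small cells. For lake cells that is a suspicion. I will try 35 µm pleated polypropylene, running replicates against a 5 µm track-etched membrane and counting total cells in and out. If its recovery clearly trails the membrane's, I will go coarser.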